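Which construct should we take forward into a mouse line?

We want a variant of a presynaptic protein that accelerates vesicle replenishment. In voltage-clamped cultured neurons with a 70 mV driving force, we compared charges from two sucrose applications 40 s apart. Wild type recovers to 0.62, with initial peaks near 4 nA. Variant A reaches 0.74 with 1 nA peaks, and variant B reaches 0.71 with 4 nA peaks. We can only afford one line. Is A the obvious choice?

A may lead simply because its currents are small. Access resistance can climb after a sucrose application, and the resulting voltage error penalizes large second responses most.

With full refilling, the expected peak ratio is about 1/(1 + I × ΔR/V), where I is the first peak, ΔR the rise in uncompensated resistance, and V the driving force. An 8 MΩ rise gives 0.90 at 1 nA but 0.69 at 4 nA. The gap in charge would usually be smaller, yet could explain A's advantage. Resistance may roughly double, but little evidence fixes that number.

Before ordering mice, record with a −5 mV test step 100 ms before every application, and calculate resistance as step amplitude over peak capacitive current. Plot recovery against I × ΔR. If it slopes downward, bring wild type and B to about 1 nA using partial block with a slowly dissociating receptor antagonist, and see whether their ratios rise.

Choose on relative recovery at matched amplitudes and resistance changes, without treating these ratios as fractions refilled. For now, B has the fairer comparison with wild type.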